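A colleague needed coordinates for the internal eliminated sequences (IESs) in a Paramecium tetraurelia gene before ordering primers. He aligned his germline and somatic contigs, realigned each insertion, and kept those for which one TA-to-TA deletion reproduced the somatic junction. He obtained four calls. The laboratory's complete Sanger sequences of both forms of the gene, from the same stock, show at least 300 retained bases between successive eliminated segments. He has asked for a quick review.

Go ahead and design the primers from these four calls. Treating each alignment gap as one element causes trouble when only a base or a few bases survive between neighboring IESs. The aligner then fuses them, the junction check discards the fused candidate, and the discards must be reexamined as possible pairs. In this gene, the Sanger sequences put at least 300 retained bases between neighbors, which is ample for anchoring an alignment. Each element therefore gets its own gap, and the routine check was the right one to use.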